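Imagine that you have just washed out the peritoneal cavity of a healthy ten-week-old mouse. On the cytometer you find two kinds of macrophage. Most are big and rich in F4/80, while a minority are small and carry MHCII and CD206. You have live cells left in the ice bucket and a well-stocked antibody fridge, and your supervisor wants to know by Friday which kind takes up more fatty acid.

Most of us would reach for anti-CD36, stain on ice, and pick the big, bright cells. We would get a reproducible answer, and it would be backwards. The small cells take up more.

Think about temperature. You stained in the cold, but cells feed at 37 °C, where MHCII-high macrophages raise their surface CD36 within 20 minutes. They may hold receptor inside, though that remains unproven. You can see the rise by staining a warmed tube beside a cold one and taking the background-subtracted ratio in each subset.

What would have steered you correctly? The small cells have more intracellular CPT1A, higher mitochondrial potential, and more Cd36 and Pparg RNA. When those agree, doubt the surface stain.

Then measure uptake itself. Offer 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C, wash twice in cold BSA buffer, stain for viability and subset markers, and acquire immediately. Repeat in several mice, pairing subsets within each. If you move to another tissue or an inflamed animal, test the ranking again.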